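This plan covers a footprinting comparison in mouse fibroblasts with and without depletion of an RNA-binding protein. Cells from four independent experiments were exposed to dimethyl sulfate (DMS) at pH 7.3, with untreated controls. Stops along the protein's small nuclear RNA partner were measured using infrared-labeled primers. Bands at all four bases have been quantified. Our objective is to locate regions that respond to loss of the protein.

A hasty report would either miss footprints by deleting G and U bands or call a newly reactive U an unusual fold. That U could be a pseudouridine uncovered by depletion, since this base appears more DMS-reactive than uridine. Because the evidence is narrow and varies among labs, the analyst must check each candidate.

We will retain all reproducible stops above background and flag changes averaging at least 1.5-fold, without claiming direct contact. Only A and C will supply folding restraints.

Reactive uridines will be compared with known modifications and mapped with the carbodiimide CMCT. For each condition, about 30 micrograms of total RNA unexposed to DMS will receive 0.17 M CMCT in denaturing urea-bicine-EDTA, near pH 9, at 37 °C for 10 minutes. Precipitated RNA will then spend four hours at 37 °C in 50 mM sodium carbonate plus 2 mM EDTA, pH 10.4, to clear ordinary G and U adducts.

Candidates giving primer extension stops above a CMCT-free control will be reported as probable pseudouridines. Negative sites may reflect local environment, and strong natural stops will stay unassigned.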